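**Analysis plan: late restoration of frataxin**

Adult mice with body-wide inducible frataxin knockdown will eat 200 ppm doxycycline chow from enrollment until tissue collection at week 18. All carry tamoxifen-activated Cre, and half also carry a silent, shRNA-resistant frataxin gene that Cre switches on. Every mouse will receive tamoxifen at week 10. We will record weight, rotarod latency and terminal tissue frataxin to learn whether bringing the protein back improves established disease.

The primary comparison will be week 18 rotarod latency in transgene carriers and noncarriers.

Attribution becomes difficult in this model when frataxin is restored by stopping doxycycline. Mice can then gain weight and move better while brain, heart and muscle remain severely deficient, and the return of the protein is entangled with the removal of the drug. Results differ between labs, so withdrawal studies need to check their own tissues as function improves.

Our animals all eat the same medicated chow to the end. Any burden from doxycycline is never lifted, and both arms also share Cre and tamoxifen. What separates them is the activated frataxin gene, so the ordinary comparison between groups answers our question.

We will fit a linear model of final latency with group, sex and week 9 latency as predictors, taking the mouse as the unit. Weight will be analyzed in the same way, and frataxin summarized by tissue. We will report adjusted differences with 95% confidence intervals and interpret an advantage in carriers as a benefit of restoring frataxin.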